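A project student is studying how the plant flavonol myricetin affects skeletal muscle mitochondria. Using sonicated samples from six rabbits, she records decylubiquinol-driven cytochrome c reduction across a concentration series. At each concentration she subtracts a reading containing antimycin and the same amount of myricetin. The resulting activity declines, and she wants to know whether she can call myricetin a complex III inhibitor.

Question 1. Why is the decline insufficient evidence?

A difference has two ways to shrink. Imagine a total fixed at 80 units while the antimycin reading climbs from 20 to 50. Calculated activity halves although overall cytochrome c reduction never slows. Redox-active myricetin could do this by competing for substrates, making the background unequal in working and blocked samples despite matched concentrations.

Question 2. How should she find out what happened?

She should display total, insensitive and subtracted initial rates against concentration on one absolute scale. For each rabbit she calculates changes from vehicle, then obtains confidence intervals across rabbits. The change in activity equals the total's change minus the background's change. A declining total over a constant background supports inhibition. A convincingly flat total over a growing background points to interference.

Question 3. What follows if the background grew?

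She reports that rise and runs mitochondria-free mixtures of myricetin with quinol, cytochrome c and both. Negative results leave a membrane-dependent bypass possible. Genuine inhibition could coexist with either, so she also needs an independent measure, such as oxygen uptake.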